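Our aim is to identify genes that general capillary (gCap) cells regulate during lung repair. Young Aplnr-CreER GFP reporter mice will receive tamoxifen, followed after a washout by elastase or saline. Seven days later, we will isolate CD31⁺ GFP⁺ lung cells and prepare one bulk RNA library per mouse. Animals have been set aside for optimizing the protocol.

Reporter-positive samples will be designated gCap-enriched, because labeling extends into arteries and veins. Histology suggests a share near 4%, but it may miss very small vessels and does not measure sort purity. If injury alters that share, arterial and venous genes will appear regulated. Gpihbp1 cannot exclude this possibility, as labeled venules also express it.

Since our claim concerns regulation within gCap cells, both arms will undergo a pilot.

1. We will define the parent as viable CD31⁺ GFP⁺ singlets negative for CD45, EpCAM, and Ter119.
2. We will place provisional CD157-negative and Kit-high boundaries using fluorescence-minus-one controls.
3. We will assay parent, accepted, and excluded cells. Validation requires lower Slc6a2, Amigo2, and Gja5 in accepted cells, since these vessel markers play no part in selection.
4. We will profile Kit-low cells individually, because activated gCap cells keep GFP while losing identity markers.

If the gate fails to reduce carryover or discards responding capillary cells, we will sequence the parent at single-cell resolution and identify gCap cells computationally.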